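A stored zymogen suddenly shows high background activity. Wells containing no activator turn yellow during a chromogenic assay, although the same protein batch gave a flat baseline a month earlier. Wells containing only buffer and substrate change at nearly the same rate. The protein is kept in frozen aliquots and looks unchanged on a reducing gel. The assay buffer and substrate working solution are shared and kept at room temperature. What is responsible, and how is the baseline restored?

The shared buffer or substrate working solution is almost certainly responsible. Wells without zymogen turn yellow at nearly the same rate, so the protein contributes little of the signal, which agrees with its unchanged gel.

The likeliest cause is protease contamination, either from microbial growth at room temperature or from activator carried into a shared bottle on a pipette tip. Next is chemical hydrolysis because the buffer is too alkaline, particularly with nitrophenyl esters, which are much less stable than nitroanilides. Substrate that has simply aged tends to give a high starting absorbance, whereas a rising signal means hydrolysis is continuing. If your assay uses a thioester with DTNB, stray reducing agent will also turn it yellow.

One plate should locate the problem. Without protein, test all four combinations of old and fresh buffer with old and fresh substrate, reading at 405 nm for 30 minutes, and check the old buffer's pH. The drift will follow the faulty reagent. If the fresh pair also drifts, suspect the concentrated substrate stock, water or reused reservoirs, and repeat with new powder, another water source and disposable plastics.

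To restore the baseline, replace both shared solutions. Make buffer in a clean bottle, set its pH at the assay temperature, filter at 0.2 µm and refrigerate it. Keep concentrated substrate in small, dark aliquots at -20 °C, in dry DMSO or sterile water as the supplier directs, and dilute only enough for the day. Pour off your own portion of buffer, and give the activator a separate reservoir. Filtering the old solutions will not rescue them, because dissolved proteases pass through.

Finally, run a new zymogen aliquot with and without activator, alongside a substrate blank. A flat unactivated trace and the usual activated rate clear the batch for use. Recent results may be salvageable by subtracting each plate's blank rate, but repeat any where the background was a substantial share of the signal.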